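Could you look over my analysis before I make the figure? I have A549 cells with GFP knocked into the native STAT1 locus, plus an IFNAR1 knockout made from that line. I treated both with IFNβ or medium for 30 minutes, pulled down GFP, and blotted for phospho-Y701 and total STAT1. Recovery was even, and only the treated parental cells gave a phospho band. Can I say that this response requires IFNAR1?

Bands like yours arise when interferon binds its receptor and the associated kinases phosphorylate STAT1. Transient overexpression can, in some systems, also produce Y701 phosphorylation without that receptor, making defective cells look competent. Your tagged protein comes from the native locus, so there is no plasmid-driven excess to worry about.

Go ahead with the usual analysis. Divide phospho-Y701 by total STAT1 in each lane, and plot treated and untreated values for both lines across your replicates. You can conclude that the response requires IFNAR1.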